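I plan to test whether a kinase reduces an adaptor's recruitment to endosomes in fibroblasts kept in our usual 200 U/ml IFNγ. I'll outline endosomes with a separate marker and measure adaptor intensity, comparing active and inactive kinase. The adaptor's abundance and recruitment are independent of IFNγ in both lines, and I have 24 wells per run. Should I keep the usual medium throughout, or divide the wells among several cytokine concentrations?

A reviewer might first ask whether you'll overlook dim endosomes, but your separate marker takes care of that.

The design does resemble a risky one, in which an inhibitor is judged under a single intense stimulus. If the stimulus drives the output to its limit, considerable inhibition can go unseen. This happens with interferon-induced GTPases on vacuoles, where 200 U/ml probably creates enough target to overwhelm a kinase.

For that to happen, though, the cytokine must control the supply or recruitment of the protein being measured. It controls neither for your adaptor. Lowering it would remove no surplus, and would merely repeat one comparison under several labels.

Keep the usual medium throughout, and compare intensity per endosome between the two lines across independent runs.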